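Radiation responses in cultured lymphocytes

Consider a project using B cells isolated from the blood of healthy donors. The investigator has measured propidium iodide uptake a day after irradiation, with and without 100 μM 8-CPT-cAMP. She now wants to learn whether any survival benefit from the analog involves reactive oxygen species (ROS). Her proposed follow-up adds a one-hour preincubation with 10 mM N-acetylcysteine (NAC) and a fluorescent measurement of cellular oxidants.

The cells here are normal blood B cells, and that makes the proposed reagents suitable. In B-cell precursor leukemia, NAC and 8-CPT-cAMP jointly provoke extensive apoptosis, which imitates a loss of protection and calls for ascorbate instead. Normal blood B cells do not show this response, so the investigator can keep NAC.

She should follow the conventional design, dividing each donor's cells among vehicle, analog, NAC and the two together. Every condition needs irradiated and sham-treated portions. The sham portions provide the routine toxicity check and account for spontaneous death in culture. Oxidants are measured two hours after exposure, and viability after 24 hours.

For each condition, the fraction killed by radiation is 1 − (exposed viability / sham viability). She first establishes whether the analog reduces this fraction, since otherwise there is no protection to explain. If NAC diminishes both that benefit and the oxidant signal, ROS involvement is supported and can be corroborated with a second compatible scavenger. A benefit that remains intact after oxidants have fallen weighs against their involvement.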